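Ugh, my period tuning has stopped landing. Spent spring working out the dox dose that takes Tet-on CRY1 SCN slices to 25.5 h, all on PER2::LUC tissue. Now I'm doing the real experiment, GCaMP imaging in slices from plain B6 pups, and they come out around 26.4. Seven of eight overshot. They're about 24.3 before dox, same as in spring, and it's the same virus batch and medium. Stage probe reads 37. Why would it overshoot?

My best bet is that the calibration doesn't transfer between genotypes. PER2::LUC slices can lengthen less with extra CRY1 than slices with native PER2, even with matching baselines, so a dose tuned on them could well overshoot in B6. The fusion may alter how PER2 binds CRY1, though that mechanism is uncertain and other line differences could contribute.

I'd retitrate in B6 slices under your GCaMP conditions, using vehicle and a quarter, half and all of the spring dose, with three or four slices each. Keep the low doses even if they looked inactive in spring. You need 1.2 h of lengthening and are getting 2.1, so start with half if tissue is scarce. Fit at least four cycles, skipping the first day after dox.

To find the cause, run PER2::LUC slices carrying both constructs alongside at the spring dose:

- If they reach 25.5 h while B6 overshoots, it's the mouse line, and you should use the new curve.
- If both overshoot, suspect stronger induction from fresher dox, longer expression time or the changed transduction. Match the spring timings, and weigh dishes to check that evaporation isn't concentrating the dox.
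- If they overshoot on the microscope but hit 25.5 h in the luminometer, reduce the excitation, image every 30 minutes and check the seal. Your normal baseline makes this less likely.

Use one batch of single-use dox aliquots throughout. If slices still vary, start each low and step up, since dox washes out of tissue slowly.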